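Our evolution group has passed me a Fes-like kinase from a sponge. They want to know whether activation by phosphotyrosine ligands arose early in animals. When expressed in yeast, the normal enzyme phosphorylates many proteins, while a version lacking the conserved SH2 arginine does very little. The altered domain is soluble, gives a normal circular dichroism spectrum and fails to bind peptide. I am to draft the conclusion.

If this SH2 domain props up the active kinase as it does in Fes, the mutation might have spoiled that contact without unfolding anything. I cannot assume either answer for a sponge protein. I will label both domains with ¹⁵N, acquire matched ¹H-¹⁵N HSQC spectra with no ligand, assign them, and locate shifted or missing peaks on an active-state model. Differences limited to the pocket would favour regulation by ligand. If the kinase-facing surface changes too, my draft will claim only that activity needs an intact pocket, which seems coupled to that surface.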